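Would your quality filter accept the least typical thing you hope to find? Electrophysiologists often require a proton current to be large and to reverse near a predicted voltage. Certain small immune cells have real currents so weak, and so distorted by leak, that they can fail both tests. Criteria based on the best specimens can exclude an entire category.

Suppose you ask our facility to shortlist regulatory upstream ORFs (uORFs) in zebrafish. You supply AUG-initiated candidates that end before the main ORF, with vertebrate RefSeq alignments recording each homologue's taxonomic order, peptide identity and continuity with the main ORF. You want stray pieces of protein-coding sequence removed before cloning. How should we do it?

Any cleanup before testing risks treating atypical positives as junk. Demanding separation in every distant species would be our version of demanding a perfect current. Regulators with fused splice variants would disappear, leaving an incomplete shortlist.

We suspect this in fish because it happens in plants, where a true regulator may be fused in roughly 25% of homologous transcripts across diverse lineages. Minority fusion, however widespread, doesn't establish misannotation.

Send us known vertebrate regulatory uORFs with your candidates. We will calculate the proportion fused wherever there are at least ten transcripts, and set a threshold that retains your controls. Plants suit 0.3, but fish may differ. Candidates narrowly below the threshold will come back marked unresolved, and you should include them in your reporter assays.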